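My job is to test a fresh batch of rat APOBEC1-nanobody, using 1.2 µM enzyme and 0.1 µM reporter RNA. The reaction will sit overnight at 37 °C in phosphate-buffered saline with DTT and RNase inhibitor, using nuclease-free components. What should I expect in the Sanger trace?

Degradation is the obvious overnight worry, but the clean components and inhibitor cover that. What catches my eye is a background ingredient roughly a hundred thousand times more abundant than the enzyme. At that ratio, even weak competition counts. Ammonium acetate, chosen for clean mass spectra, slows enzymatic iron-sulfur cluster assembly, possibly in this way. My saline may similarly interfere with RNA binding, so I expect a blank trace that could condemn a good batch.

This fusion can manage about 25% editing overnight in low salt, but nothing detectable at 75 mM NaCl or at 25 °C. I'll save saline for holding it reversibly inactive on ice during targeting. For the test I'll use 20 mM Tris pH 7.5 and about 20 mM NaCl, including carryover, at 37 °C. Not every lab sees this sensitivity, so I'll add tubes at 50, 75 and 150 mM and a no-enzyme control.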